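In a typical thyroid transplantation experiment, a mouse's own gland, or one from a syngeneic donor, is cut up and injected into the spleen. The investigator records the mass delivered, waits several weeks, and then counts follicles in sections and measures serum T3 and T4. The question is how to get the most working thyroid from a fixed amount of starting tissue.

The final count reflects how much tissue survives both the blade and the wait for circulation. Considering oxygen alone suggests pieces of 0.2–0.3 mm. In the spleen, however, the wait lasts only about two days, so cutting is probably the greater threat.

Treat a fragment as a cube of width d, with follicles and capillaries damaged to depth t on each face. Its intact core has width d − 2t, so the undamaged fraction is (1 − 2t/d)³. If t is 0.05 mm, this is about 13% at 0.2 mm, 30% at 0.3 mm, and 63% at 0.7 mm. The model is untested, but it would explain why very fine pieces vanish while those of 0.5–0.7 mm persist.

The fraction keeps rising with width, so the practical limit comes from bleeding in the thin spleen. This leads to the following procedure.

1. Move the spleen under the skin a week ahead, keeping its vessels intact, to make injection easier.
2. Divide each lobe into about three pieces and trim them to 0.7 mm.
3. Suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. Neither this carrier nor moving the spleen is known to be essential.
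4. Inject with a 20G needle. The tissue deforms through the roughly 0.6 mm bore and needs no further cutting.
5. Change to 0.5 mm and 23G if pilot animals bleed.
6. At four weeks, count follicles every 50–75 µm in serial sections, noting colloid, epithelium, and necrosis. Thyroidectomized recipients should have normal hormones by about then.

The 0.7 mm figure is a practical ceiling and may not be the optimum. Evidence is sparse, labs report mixed outcomes, and narrow needles may cause some of the loss. Check several sizes at equal mass yourself, especially for another site, tissue, or species.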